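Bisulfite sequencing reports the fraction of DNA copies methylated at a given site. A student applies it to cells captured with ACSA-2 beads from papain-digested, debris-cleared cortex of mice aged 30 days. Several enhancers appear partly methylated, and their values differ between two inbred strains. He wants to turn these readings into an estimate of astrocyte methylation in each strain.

Each diploid cell contributes two copies of an autosomal site, so the reading is a weighted average:

M = aA + oO + rR.

Here a, o and r are the fractions of astrocytes, oligodendroglia and remaining cells, and the capitals are their methylation levels. Since the fractions sum to one, the error is

M − A = o(O − A) + r(R − A).

At this age, o can be about one third, probably because some oligodendroglia bind ACSA-2. A site methylated only in those cells then reads about one third methylated, and strains differing in o appear to differ in methylation.

With O unknown, the practical remedy is to shrink o. Reselecting would recapture the same cells. Instead, Fc-block a fresh suspension, incubate it cold with anti-O4 beads for 15 minutes, wash, and pass it through a magnetic column. Only afterwards label and select the unbound cells with ACSA-2 beads.

Expect o to fall roughly sixfold and a to approach 0.85. These values are tentative, so measure both by flow cytometry in each strain. Microglia still contribute to r.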